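A section of human brain can show no grains with a very sensitive metal stain, while the next section, sampled by laser for mass spectrometry, shows silver. The stain probably develops only certain inorganic deposits, whereas the spectrometer counts the element in any form.

Now take the cell-surface sugar heparan sulfate. Delete an enzyme that adds its 3-O-sulfate groups, and the probe antithrombin can stop binding although most of those groups remain, because it recognises only some arrangements. Both times, a signal that depends on form is mistaken for an amount.

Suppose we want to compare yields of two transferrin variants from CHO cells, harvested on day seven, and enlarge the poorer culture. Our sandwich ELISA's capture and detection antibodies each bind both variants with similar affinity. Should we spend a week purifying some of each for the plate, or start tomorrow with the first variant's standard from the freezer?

Starting tomorrow lets one form speak for another, so any difference in detectability will pass for a difference in quantity. Our stain is the assembled sandwich, and the second variant is the material it might undercount. We could enlarge a perfectly productive culture. Unlike antithrombin, though, these antibodies recognise both forms, so the assay may only need calibrating, and the error could run either way.

Spend the week. Despite matching affinities, a sandwich can misread a variant about fourfold, possibly because capture alters the distant detection site. Dilution linearity won't expose that. Measure each purified variant by A280, run both dilution series in culture medium on one plate, and read each harvest against its own variant. Scale up only if the gap survives.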